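To learn whether a protein tail helps hold the yeast proteasome together, one shortens it and challenges the complex. Removing one residue from the Rpt2 tail leaves the complex apparently stable, possibly because the remainder still grips. Removing all three docking residues exposes its contribution.

An RNA editor controlled by light can also keep working when supposedly disabled. Darkness withdraws the signal that brings its enzyme to the target, but the overproduced enzyme edits some RNA anyway. Both interventions remove one aid to function while leaving working parts behind.

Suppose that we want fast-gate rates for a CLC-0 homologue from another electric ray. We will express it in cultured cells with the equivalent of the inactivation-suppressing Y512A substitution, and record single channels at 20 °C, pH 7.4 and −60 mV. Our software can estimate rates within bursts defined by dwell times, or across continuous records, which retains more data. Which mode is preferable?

Continuous analysis presumes that a modest edit has put a mechanism entirely out of action. Because most of that mechanism is still there, it may go on operating unnoticed. The substitution resembles the shortened tail, and slow closures would resemble editing in darkness. Counted as fast closures, they would lower the opening rate and could suggest a species difference that does not exist.

For this homologue that is only a suspicion. CLC-0 Y512A itself, however, inactivates frequently at this voltage and pH, including episodes under 200 ms that merge into the fast closed times. It requires a cutoff near 50 ms, or replacement with the cleaner C212S.

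Choose burst analysis, and fit the homologue's own fast zero-current time constant. An excess of long dwells over that fit would indicate residual inactivation. End bursts at closures exceeding five time constants, omit those closures and their transitions, and report how the rates change with cutoffs from four to ten.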